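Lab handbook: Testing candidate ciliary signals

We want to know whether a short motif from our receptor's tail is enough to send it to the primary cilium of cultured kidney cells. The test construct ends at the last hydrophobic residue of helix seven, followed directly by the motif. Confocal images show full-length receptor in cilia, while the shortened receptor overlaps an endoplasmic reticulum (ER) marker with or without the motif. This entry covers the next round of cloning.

1. Check whether the cut removed lysines or arginines just beyond helix seven. These help seat its cytoplasmic end, and without them the receptor may stay in the ER even with a working motif.
2. If it did, compare the bare truncation with versions carrying the motif, the first native basic residue, and both. This matters most, because ER exit may need both. Rescue only by the pair suggests that the junction masked the motif.
3. Substitute a neutral residue for the basic one to separate charge from spacing.
4. Restore helix 8 and lipid anchors in separate constructs, since returning everything together hides which part mattered.
5. Use a small N-terminal tag, because a fluorescent protein at the cut may conceal retention.
6. Divide ciliary by whole-cell signal after background subtraction. Compare with full-length, untargeted and ER-resident references, since ER escape alone does not establish targeting.
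7. Repeat in knockout cells with fresh references, because endogenous receptor may assist delivery.

Until step 2 is done, record sufficiency as inconclusive. This precaution rests on partial rescue in one receptor, so let your own constructs decide.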